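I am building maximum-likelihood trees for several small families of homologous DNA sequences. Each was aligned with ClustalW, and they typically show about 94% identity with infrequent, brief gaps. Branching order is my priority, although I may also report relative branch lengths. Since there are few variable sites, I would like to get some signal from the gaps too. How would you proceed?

The detail that matters is that ClustalW chose your columns. Close similarity does not stop it from merging nonhomologous sites, and an indel-aware likelihood takes those errors literally. Infer your branching orders with gaps as missing data, expecting only a slight edge. Run the indel model separately for relative lengths, since its benefit there can outlast misalignment. Support for this comes from a narrow range of simulations. Confirm it by generating families like yours, aligning them afresh with your settings, and comparing both methods against the known trees.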